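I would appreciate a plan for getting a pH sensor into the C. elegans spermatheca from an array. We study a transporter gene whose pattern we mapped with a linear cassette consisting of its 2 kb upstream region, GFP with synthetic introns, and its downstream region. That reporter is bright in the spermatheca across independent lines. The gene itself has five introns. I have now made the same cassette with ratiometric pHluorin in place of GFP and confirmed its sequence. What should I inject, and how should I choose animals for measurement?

Start by matching your sensor cassette to the reporter that established the pattern, because that decides whether the flanks are enough. When a pattern comes from a whole genomic gene, replacing the coding region can discard intronic regulatory elements. That happens with glb-12, whose flanks need native introns for somatic gonad expression, and it is handled by co-injecting those introns as PCR fragments at 2–6 ng/µL each. Your reporter contained none of the transporter's five introns and still lit the spermatheca. These flanks already do the job, so use the ordinary procedure without intron fragments.

1. Amplify and purify the pHluorin cassette, keeping the same upstream and downstream boundaries as the GFP version. Check for a single band of the right size.
2. Mix it at 50 ng/µL with myo-2p::mCherry at 2.5 ng/µL. If you normally use carrier DNA, bring the mix to your usual total.
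3. Inject the gonads of young adult hermaphrodites and let them recover on seeded plates.
4. Move F1 animals with red pharynxes to individual plates. Keep several independent lines that pass the marker to the F2.
5. Image at least ten animals from several lines beside your GFP reporter at the same age. Score the spermatheca itself, since a red pharynx shows only that the array is present in that organ.
6. Choose healthy animals with clear spermathecal fluorescence. Arrays are lost from some cell lineages, so expect occasional dark spermathecae even in a good line, and leave them out.
7. Collect both excitation channels with fixed settings, subtract background from each, and calculate the ratio. Use nontransgenic worms to judge autofluorescence, and calibrate against known pH if you need absolute values.

Your cassette is ready to inject as designed.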